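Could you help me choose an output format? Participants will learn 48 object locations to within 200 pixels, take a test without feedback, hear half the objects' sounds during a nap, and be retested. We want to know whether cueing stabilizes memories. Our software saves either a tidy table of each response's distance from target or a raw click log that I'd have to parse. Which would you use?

Consider what your training allows. People can pass while consistently wrong, and nothing afterwards corrects them. Whenever something starts away from a target, its distance from that target is a poor record of how far it moves, because distance ignores direction.

Here the starting point is each person's own slightly misplaced version of a location, which is probably what the sound reactivates. An object placed 120 pixels off that later slips 50 pixels sideways ends up 130 off. If a cue prevented that whole slip, the table would credit it with 10 pixels, and you might decide that cueing does little. Adjusting for baseline error can't recover the missing direction.

So take the click log, and keep the coordinates from both tests. Prespecify drift, the distance between each object's pre-nap and post-nap placements, as your primary score. Exclude likely guesses, with baseline errors over two standard deviations above the participant's mean, and match cued and uncued items on baseline error.

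Before comparing conditions, pool them and confirm that mean drift is below mean final error for most participants. If it isn't, the offsets may be mostly noise, and error is safer. If it is, test uncued minus cued drift against zero, and report distance from target beside it as your measure of accuracy.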